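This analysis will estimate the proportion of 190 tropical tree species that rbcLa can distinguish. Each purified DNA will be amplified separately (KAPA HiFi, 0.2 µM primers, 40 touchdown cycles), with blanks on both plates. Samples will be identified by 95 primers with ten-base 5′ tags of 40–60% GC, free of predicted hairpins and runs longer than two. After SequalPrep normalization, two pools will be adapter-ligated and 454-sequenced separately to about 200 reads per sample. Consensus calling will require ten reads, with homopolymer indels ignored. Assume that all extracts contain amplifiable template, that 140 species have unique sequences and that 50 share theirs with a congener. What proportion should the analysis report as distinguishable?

Tagged amplicon sequencing is commonly used on mixed communities, where tag-dependent amplification bias distorts abundances. Here each reaction contains one tree's DNA, and only its sequence matters. A less efficient tag or 40 cycles may change yield, but normalization reduces those differences, and scattered polymerase errors or occasional misassigned reads will be outvoted in the consensus. Reusing 95 tags is unambiguous because the pools are sequenced separately.

Ignoring homopolymer indels assumes that they carry no species information. That would be doubtful for a variable spacer such as trnH-psbA, but rbcLa is protein-coding and essentially constant in length. Its informative differences are substitutions, so this rule removes the characteristic 454 error at almost no cost in resolution.

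Coverage is the remaining concern. Ligation can place either end first, and the roughly 550-base barcode needs long reads to cover its distal sites. Even if only half the reads were assignable, about 100 would remain per sample, ten times the threshold. Long-read 454 chemistry can span this amplicon, so substantial losses are unlikely, although consensus length should be confirmed. Any occasional failure should be recorded as missing data.

The analysis should therefore report about 140 of 190 species, or 74%, as distinguishable. The other 50, or 26%, share a sequence with a congener and cannot be resolved to species. This proportion applies to the sampled set, since adding more close relatives could lower it.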